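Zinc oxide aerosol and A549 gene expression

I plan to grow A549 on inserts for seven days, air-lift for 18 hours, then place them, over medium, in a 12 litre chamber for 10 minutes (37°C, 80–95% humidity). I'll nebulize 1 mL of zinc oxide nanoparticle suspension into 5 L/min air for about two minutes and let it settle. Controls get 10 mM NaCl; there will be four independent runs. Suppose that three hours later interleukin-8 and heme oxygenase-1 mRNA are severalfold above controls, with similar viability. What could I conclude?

Let's follow what the cells experience apart from the zinc oxide. Could the transfer dry them out? They have already spent 18 hours facing air, they remain over medium, and the chamber is warm and humid. A flow of 5 L/min for two minutes through 12 litres is gentle. We would need substantial water loss within ten minutes, despite resupply from below, and that is unlikely.

What about osmotic shock from the dilute droplets? If we assume a floor area of roughly 500 cm², even complete deposition of 1 mL gives a layer only about 20 µm deep, or 2 µL per cm². That briefly dilutes the surface liquid, but it soon equilibrates with the much larger volume of medium through the cells and porous membrane. Our controls also receive the same handling and a strongly hypotonic mist. Provided the particles are in water or similarly dilute salt, this cannot plausibly explain a severalfold difference between groups.

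Now we can ask what the active agent is. Zinc oxide dissolves appreciably in biological fluids and acidic lysosomes, so released zinc ions may drive much of the response. That is one way in which the deposited material acts, so it limits our claim about mechanism while leaving the effect intact. We would need a matched soluble zinc exposure to explore it.

We can therefore conclude that deposited zinc oxide induces an early pro-inflammatory and stress-related transcriptional response in A549 cells at the air-liquid interface, without detectable extra loss of viability at three hours. Interleukin-8 indicates inflammatory signalling, and heme oxygenase-1 is consistent with oxidative or metal stress. We should report this against the deposited mass per area, leaving protein secretion, later toxicity and any effect specific to particle size as separate questions.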